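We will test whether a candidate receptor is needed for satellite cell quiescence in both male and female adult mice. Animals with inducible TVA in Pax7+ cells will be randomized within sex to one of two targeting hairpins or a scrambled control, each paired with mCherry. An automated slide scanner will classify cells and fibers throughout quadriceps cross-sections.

**Delivery.** All analyzed muscle will be uninjured. Concentrated RCASBP(A) will be administered through the tail vein once daily for three days, starting three days after tamoxifen. This can yield scorable transduction despite the vector's bias toward proliferating cells. Prior injury is excluded because it would activate every arm.

**Feasibility.** Experience elsewhere is inconsistent, so a pilot in each sex will measure the mCherry+ share of Pax7+ cells and determine dose and section count. Injected TVA-negative animals will set scanner thresholds. EdU during dosing will assess selection for dividing cells, and a 72-hour cohort will check that fibers are initially negative.

**Baseline.** Tissue will be collected and immediately fixed three weeks after the last dose. Labeled control cells should be above 95% Pax7+ and below 5% MyoD+. Higher MyoD will prompt a search for unintended damage.

**Outcomes.** Each mouse contributes its MyoD+ proportion of labeled single cells and its ratio of labeled fibers to labeled single cells. Both will be modeled by hairpin, sex and their interaction. Increases with both hairpins will support loss of quiescence in transduced cells. Claims about the entire pool would require a conditional knockout.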